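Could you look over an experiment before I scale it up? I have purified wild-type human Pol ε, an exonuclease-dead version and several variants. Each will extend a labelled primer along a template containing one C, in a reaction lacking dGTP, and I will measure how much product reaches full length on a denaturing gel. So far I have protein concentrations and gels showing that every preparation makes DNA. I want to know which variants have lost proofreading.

Change the test base before you scale up. Without dGTP, and with the other dNTPs at 200 µM, wild-type human Pol ε passes C about as readily as exonuclease-dead enzyme, mainly by inserting A. Your two controls could look alike, and a defective variant would then pass as normal.

1. Make separate templates with a single A, G or T in the region to be copied, and omit dTTP, dCTP or dATP, respectively. Keep C as an extra, since it can still expose a strong mutator such as P286R.
2. Supply each remaining dNTP at 200 µM. At physiological levels, roughly 5–35 µM, the gap between controls can vanish on every template.
3. Match the preparations by polymerase activity with all four dNTPs.
4. Add a several-hundredfold excess of primer-template, so that released enzyme rarely returns to a stalled product.
5. Incubate at 37 °C and sample every minute for four minutes. Percent bypass is 100 × full-length / (full-length + stalled), leaving out unextended primer.
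6. Average the time points if products accumulate, ample primer remains and the percentage is steady. If it climbs, suspect rebinding and reduce enzyme or time.

Should wild-type bypass be high, test excision of a mismatched primer without dNTPs, and repeat with independent nucleotide and template batches. Then identify the inserted base. Extend a biotinylated primer, capture it on streptavidin, digest leftover single strands with exonuclease VII, heat off the template and sequence alongside a four-dNTP control. G opposite C points to stray dGTP or template carryover. A supports misincorporation, though deaminated template also gives A.

The evidence covers few sequence contexts and laboratories report mixed results, so first run both controls on all four of your templates. Rank the variants where those controls separate, and do not read the ranking as a cellular mutation rate.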